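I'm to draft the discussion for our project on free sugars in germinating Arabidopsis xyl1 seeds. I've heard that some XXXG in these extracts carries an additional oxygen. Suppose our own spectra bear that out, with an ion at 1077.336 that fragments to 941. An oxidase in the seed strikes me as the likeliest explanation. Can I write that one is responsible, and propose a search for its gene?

No, I can't state that yet. These extracts do contain oxidized XXXG, whose sodium adduct can pass for a potassium adduct at MALDI m/z 1101. A negative ion at 1077 losing 136 Da would identify the sugar, but wouldn't tell me when or how it gained oxygen. An oxidase is unproven, and extraction could be responsible.

I'll write "oxidized XXXG in seed extracts" and offer both origins as possibilities. Before proposing a gene search, I'll grind wild-type seeds with added unmodified XXXG and see whether our handling generates 1077.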